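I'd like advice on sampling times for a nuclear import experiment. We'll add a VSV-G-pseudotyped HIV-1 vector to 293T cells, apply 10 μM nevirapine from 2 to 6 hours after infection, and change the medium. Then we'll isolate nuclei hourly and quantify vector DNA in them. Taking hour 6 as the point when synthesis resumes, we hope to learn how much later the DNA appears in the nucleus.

Hour 6 is unsafe as your zero. In this system, cDNA synthesis stays suppressed after such a pulse even in new medium, so you could count stalled synthesis as time spent on import.

Run a pilot on whole-cell DNA first. End the pulse with a single medium change in some wells and several washes in others, and include wells that never get drug and wells that never lose it. Measure late cDNA by qPCR at hours 6, 8 and 10. Look for when copies start increasing relative to those controls, because decay of particles could shrink the yield even after a quick restart.

Will the extra washes definitely fix it? No. Your dose is roughly 100 times the inhibition constant, which makes residual drug a serious possibility, but the cause hasn't been identified and washing hasn't been shown to hasten recovery.

Proceed to fractionation with the simplest removal that gives a prompt rise. If there is none, shorten the pulse or try a lower dose that still blocks, and rerun the pilot.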